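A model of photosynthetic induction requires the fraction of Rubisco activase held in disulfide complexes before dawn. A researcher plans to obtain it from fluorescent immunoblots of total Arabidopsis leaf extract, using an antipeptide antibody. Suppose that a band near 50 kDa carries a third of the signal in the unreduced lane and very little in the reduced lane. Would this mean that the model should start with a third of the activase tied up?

That figure should not enter the model as it stands. Omitting reductant strengthens a signal at the position of the Rubisco large subunit (RbcL), probably because antibody binds nonspecifically to this abundant protein. Counting it as activase could create a pool that does not exist. Subtracting the reduced lane is no correction, since the suspect signal itself changes with reductant.

Locate the band by overlaying the blot on a total-protein stain. If it coincides with RbcL, provisionally exclude it from both the complexed fraction and total activase. A true complex there is less likely but possible, and is tested with unreduced knockout extract at equal RbcL loading. A band of unchanged strength is off-target, a diminished one may be mixed, and an absent one depends on activase.

The isoforms at about 43 and 46 kDa remain measurable, including the larger isoform's real disulfide form, which runs slightly faster than its reduced form. Build the model on these bands, and add a complexed pool only if the 50 kDa band is missing from the knockout and independently shown to contain activase.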